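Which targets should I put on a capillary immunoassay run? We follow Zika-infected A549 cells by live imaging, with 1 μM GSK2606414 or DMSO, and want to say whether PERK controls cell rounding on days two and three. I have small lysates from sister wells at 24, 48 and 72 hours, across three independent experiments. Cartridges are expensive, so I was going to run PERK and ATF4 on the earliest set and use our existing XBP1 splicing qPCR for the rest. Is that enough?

Spend your capillaries on PERK, phospho-IRE1α and total IRE1α at all three times, with a loading control. In these infected cells, expect the drug to leave IRE1α phosphorylation alone on day one and weaken it partially on days two and three, exactly when you score rounding. Changing the detector does not change that biology.

Your qPCR would miss it. XBP1 splicing and ATF4 wane even in DMSO while both sensors remain phosphorylated, so low late values say nothing about the drug.

For each sample, divide the phospho-IRE1α peak area by the total IRE1α area to get R. Percent inhibition at each time is 100 × (1 − R with drug / R with DMSO). Run a paired test on log R, and inspect the totals, since falling total protein inflates R. Use thapsigargin with and without drug to confirm that your capillaries resolve the PERK shift.

If IRE1α drops, try a dose series, but don't count on finding a selective concentration. Failing that, report both sensors as affected and retest rounding after PERK depletion. The supporting evidence is limited and leaves crosstalk versus off-target action unresolved.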